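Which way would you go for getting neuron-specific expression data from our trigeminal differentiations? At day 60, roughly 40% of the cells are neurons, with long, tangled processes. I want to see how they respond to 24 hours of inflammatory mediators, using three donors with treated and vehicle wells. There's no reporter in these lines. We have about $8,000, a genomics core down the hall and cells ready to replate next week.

I'd use single-nucleus RNA-seq, pooling the three donors into one treated and one vehicle library. Nuclei avoid the neuronal loss and stress of dissociating tangled cultures, and you can identify neurons computationally without a reporter.

Two 10x libraries with sequencing often cost $5,000 to $7,000, but get a quote this week, including SNP arrays to identify each donor.

- Replate donors separately, keeping the non-neuronal cells, with two or three wells of a six-well plate per condition, plus spares. Allow 10 to 14 days for recovery, since replating triggers injury genes that overlap with inflammatory responses.
- Treat for 24 hours with matched medium changes. Confirm your stimulus works in a spare well by qPCR, using SOCS3 or NFKBIA for cytokines, for example.
- Lyse directly in the well with cold nuclei buffer containing about 0.1% NP-40 and RNase inhibitor, then filter at 40 µm. Practice first, because neurite debris may need a density cushion or sorting.
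- Pool equal numbers per donor and target 15,000 nuclei per library at 25,000 to 30,000 reads each, counting intronic reads. That gives up to about 2,000 neurons per donor per condition.
- Assign donors with Vireo or demuxlet, sum neuronal counts per sample, and use a donor-paired model in DESeq2 or edgeR. Your n is three, so expect to detect mainly large, consistent changes.

If you care more about low-abundance genes or replicate differentiations than subtypes, sort NeuN-positive nuclei for low-input bulk RNA-seq. It is cheaper per sample, but first check that NeuN stains your neurons well.

Depleting other cells with beads or a brief AraC treatment before bulk RNA-seq gets closer to the neurons' direct response, but purity will be imperfect, you lose relayed signals, and you may change the neurons themselves. In placode-derived cultures, the surrounding flat cells appear to sustain peptidergic fate, so removing them at the early replate, around day 15, can leave non-peptidergic neurons without CGRP. Later removal may or may not be safe, so first compare CGRP and RUNX1 staining in depleted and mixed wells.

Whichever you choose, freeze a sister well from each condition in RNA lysis buffer as a cheap backup.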